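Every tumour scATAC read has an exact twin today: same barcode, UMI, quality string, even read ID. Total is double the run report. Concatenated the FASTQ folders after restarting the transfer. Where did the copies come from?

Almost certainly, the restarted transfer left two copies of each FASTQ, and you concatenated both. PCR duplicates would have different read IDs, so your library isn't the cause.

Run md5sum on the input files to find matching pairs. If none match, check whether your wildcard also caught an earlier merged file, or both compressed and uncompressed versions.

Rebuild from one complete set, verified against the facility's checksums, and write the output outside the input folder. Keep the same file order for any paired and barcode reads. If the originals are gone, seqkit rmdup removes repeats by read ID. Confirm that the total matches the run report, then rerun everything downstream, since doubled reads distort duplication and saturation estimates.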